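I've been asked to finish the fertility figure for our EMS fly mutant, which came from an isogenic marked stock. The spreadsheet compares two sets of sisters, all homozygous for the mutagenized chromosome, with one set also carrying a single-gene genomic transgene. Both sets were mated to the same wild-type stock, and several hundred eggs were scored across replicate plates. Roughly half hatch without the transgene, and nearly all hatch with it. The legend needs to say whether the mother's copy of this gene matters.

My first question is whether the baseline can be trusted. Isogenic stocks sometimes hatch badly on their own. In that case a comparison with the parent can bury a real effect, while a comparison with balancer heterozygotes can blame the gene for recessive defects elsewhere. I would then want both controls and staged embryos to tell the losses apart.

But the reference mothers here are rescued homozygotes. They carry two copies of the same mutagenized chromosome, including any passenger mutations, and their eggs nearly all hatch. That background evidently supports healthy development once this one gene is restored. There is no substantial background arrest for me to locate or exclude.

So I'll do the usual analysis. I'll calculate hatched eggs over total eggs, keeping every egg in the denominator, and plot each independent group of mothers as a replicate. Then I'll estimate the difference between the sisters with a confidence interval. The legend can say that the mutation causes a partial maternal-effect reduction in hatching, which the wild-type gene rescues.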